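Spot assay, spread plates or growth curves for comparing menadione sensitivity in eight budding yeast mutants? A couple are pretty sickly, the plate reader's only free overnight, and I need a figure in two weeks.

I'd use spot assays, which fit all eight mutants and show baseline sickness clearly.

1. Pilot 0, 20, 40, 80 and 150 µM menadione in YPD agar. Add fresh stock at about 50 °C, match the solvent throughout, keep plates dark and use within a day.
2. Start sickly strains early, adjust log cultures to OD600 0.5, and spot 3 µL of five tenfold dilutions, with wild type on every plate.
3. Photograph on days two to four at 30 °C, judging each strain against its own untreated spots.
4. In week two, run three biological replicates at the best two doses.

Use spread plates after a timed exposure if you need percent survival for close calls. Water or PBS may kill osmotically fragile mutants, skewing that percentage, so for those, first check treated and untreated counts against dilutions in YPD or 1 M sorbitol. Growth curves resolve subtle differences, but overnight is probably too short for your sickly strains.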